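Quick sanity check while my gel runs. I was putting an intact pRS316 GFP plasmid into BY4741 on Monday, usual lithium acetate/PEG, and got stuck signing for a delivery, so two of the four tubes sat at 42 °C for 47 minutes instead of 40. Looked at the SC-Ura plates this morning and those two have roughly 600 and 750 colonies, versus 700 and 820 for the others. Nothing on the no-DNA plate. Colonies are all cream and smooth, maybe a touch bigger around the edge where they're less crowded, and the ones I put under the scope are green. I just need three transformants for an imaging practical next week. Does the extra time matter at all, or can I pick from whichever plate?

Pick from whichever plate you like. Seven extra minutes at 42 °C is well within what BY4741 tolerates, and your counts are within ordinary tube-to-tube variation. Even if the longer heat shock cost a few cells, the survivors are just as good. The empty no-DNA plate and green cells show that the transformation worked, and the edge colonies are bigger because they have more nutrients to themselves.

Streak three well-separated colonies and a spare onto fresh SC-Ura, grow them for two to three days at 30 °C, then keep the plate wrapped at 4 °C. For the practical, grow overnight cultures in SC-Ura, dilute to an OD600 of about 0.15 that morning and give them four to five hours. Log-phase cells in synthetic medium have little autofluorescence.

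Expect some variation in brightness and a few dark cells, since even CEN plasmids vary in copy number and are occasionally lost. Untransformed BY4741 grown in complete SC makes a handy negative control for the students.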